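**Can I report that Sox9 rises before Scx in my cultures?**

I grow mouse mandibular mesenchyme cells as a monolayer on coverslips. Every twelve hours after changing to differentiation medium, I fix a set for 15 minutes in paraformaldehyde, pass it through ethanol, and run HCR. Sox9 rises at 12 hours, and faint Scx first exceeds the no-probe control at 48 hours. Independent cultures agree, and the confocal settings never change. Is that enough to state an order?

**Best answer:** Yes, you can report that order of detection.

A faint gene that seems to follow a bright one deserves suspicion when the specimen is a fixed, intact embryonic face. Early expression in that dense mesenchyme can go unseen, even with extra probe and good staining elsewhere in the embryo. Onset then has to be called on fresh-frozen sections.

Your cells, however, form a single layer that was briefly fixed on glass. They are already exposed to the reagents much as a section would be, with no overlying tissue, so freezing and cutting them would gain you nothing.

Go ahead with the ordinary analysis. Set a threshold for each channel from its no-probe control, apply it at every time point, and plot signal per cell and the fraction of positive cells for each independent culture. State that Sox9 had risen by 12 hours and that Scx became detectable between 36 and 48 hours. Name the preparation, and keep the conclusion to these culture conditions.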